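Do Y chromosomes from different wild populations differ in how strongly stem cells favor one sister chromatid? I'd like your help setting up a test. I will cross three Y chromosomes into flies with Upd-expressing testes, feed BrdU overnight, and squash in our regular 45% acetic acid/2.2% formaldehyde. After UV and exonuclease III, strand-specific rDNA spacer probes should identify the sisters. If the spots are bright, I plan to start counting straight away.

Taking brightness as success could leave you ranking the three Y chromosomes on misidentified sisters. Your regular fixative yields spacer signal in these testes without BrdU incorporation, so bright spots don't demonstrate removal of the substituted strand. Although that lesson comes from everyday slide work and not a quantitative trial, change the recipe now. A mixture of 13% acetic acid/4% formaldehyde gives signals that distinguish sisters. Fix all three lines in it for 4–5 minutes, and carry BrdU-free males' testes through every step alongside the labeled ones.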